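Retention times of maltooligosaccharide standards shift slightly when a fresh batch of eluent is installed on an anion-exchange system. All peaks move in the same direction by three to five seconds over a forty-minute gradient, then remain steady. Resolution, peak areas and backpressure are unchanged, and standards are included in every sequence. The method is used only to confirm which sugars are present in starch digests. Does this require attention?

No. A uniform shift of three to five seconds over forty minutes is normal with fresh eluent, and reflects tiny differences in hydroxide, acetate or carbonate concentration.

Keep assigning peaks against the standards from the same sequence, and note the eluent change in the log. It would only need investigating if retention began drifting from run to run or neighbouring peaks stopped resolving.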